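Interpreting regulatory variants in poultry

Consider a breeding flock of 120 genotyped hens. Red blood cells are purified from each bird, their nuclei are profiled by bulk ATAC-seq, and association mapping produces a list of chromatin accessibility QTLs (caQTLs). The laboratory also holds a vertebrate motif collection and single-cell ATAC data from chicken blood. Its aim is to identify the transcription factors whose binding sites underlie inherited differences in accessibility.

The standard analysis compares all caQTLs with control SNPs from all peaks, and its weakness is dilution. When a sample contains several cell types, a factor confined to one of them acts on few peaks, and its signal is buried under unrelated caQTLs and nonfunctional motif matches. Such samples call for a separate test within each cell type's accessible regions, defined from single-cell data, with both caQTLs and controls drawn from those regions.

Here the material is purified red cells. The leukocytes and thrombocytes in the single-cell data were removed before the libraries were made, so the peaks already belong to one cell type. Subdividing them would mostly shrink the counts and add tests. The standard analysis is appropriate, and it proceeds as follows.

1. Take all caQTLs in peaks as the foreground. Use SNPs in peaks that were tested but showed no association as the background.

2. Score both alleles of every SNP against each motif. For caQTLs, calculate delta = score(more accessible allele) − score(less accessible allele). Controls need only the absolute difference.

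3. Call a motif altered when the absolute difference exceeds a cutoff. A value of 2 is a starting point, but scoring scales differ, so repeat the analysis with nearby values.

4. For each motif, tabulate caQTL versus control against altered versus unaltered, and apply Fisher's exact test. Correct across motifs and group those that are redundant.

5. Sum delta over the caQTLs for each enriched motif. A positive total links it to opening, and a negative total links it to closing.

6. Check that a candidate factor for the motif is expressed in red cells.

Report the results as motif families, since related proteins recognize similar sites. Establishing which protein binds, and whether it causes the change, requires binding or perturbation data.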